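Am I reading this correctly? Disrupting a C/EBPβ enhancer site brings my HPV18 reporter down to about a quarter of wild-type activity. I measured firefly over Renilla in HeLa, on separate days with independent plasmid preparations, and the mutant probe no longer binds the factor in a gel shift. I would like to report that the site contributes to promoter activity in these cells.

Your host is HeLa, which supports activation through this site, so the straightforward reading holds. Trouble arises in cells such as C33A, where the same mutation can appear harmless, possibly because BRM and BRG1 are scarce. Your decrease already shows that the cells use the site.

Average log2(mutant/wild type) across independent experiments, calculate its 95% confidence interval, and convert both back to ratios. Outcomes elsewhere are mixed, so check that your own interval excludes 1, then report an approximately fourfold reduction in HeLa as planned.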